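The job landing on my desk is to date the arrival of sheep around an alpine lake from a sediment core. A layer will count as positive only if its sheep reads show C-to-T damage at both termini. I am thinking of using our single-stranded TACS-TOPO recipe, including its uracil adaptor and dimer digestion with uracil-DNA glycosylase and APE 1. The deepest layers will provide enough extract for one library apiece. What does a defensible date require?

My date rests on the oldest layer that passes, so I first need libraries capable of passing. For ancient DNA, this TACS-TOPO recipe abolishes the C-to-T signal at the 3′ terminus. I would see sensible yields, normal mapping and a 5′ rise, yet reject layers containing old sheep DNA. I could finish with no arrival date and no deep extract left.

So the chemistry must change before I open those tubes. I'll swap the uracil near the first adaptor's 5′ end for a dSpacer, which is a stable, base-free residue, and cross out both enzymes. That keeps damage readable at both termini.

The adaptor should be short, 5′-phosphorylated and HPLC-purified, with 1 µL of 25 µM stock going into a 25 µL ligation. Taq does the copying. For amplification I need a uracil-tolerant polymerase and a five-minute hold at 72°C ahead of denaturing.

Dimers are harder to suppress this way when input is minute, so each library gets a gel lane. I'll prepare the whole core with dSpacer and score the layers from that set.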